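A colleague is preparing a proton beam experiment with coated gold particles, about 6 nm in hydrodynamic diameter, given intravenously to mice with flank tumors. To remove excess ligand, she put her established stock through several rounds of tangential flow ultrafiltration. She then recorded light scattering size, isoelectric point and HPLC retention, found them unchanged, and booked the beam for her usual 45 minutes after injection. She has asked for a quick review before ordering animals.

The detail that stands out is repeated ultrafiltration of a particle near the renal cutoff of roughly 6–8 nm. Losing the smallest particles could prolong circulation by hours, so the protons might cross healthy tissue still rich in gold. Light scattering favors large particles and can miss a 1–2 nm shift, and her other two checks do not establish clearance.

She should compare both stocks by Taylor dispersion with ICP-MS detection. Capillary radius r, mean elution time t and peak variance σ² give D = r²t/(24σ²). Diameter is kT/(3πηD), for thermal energy kT and viscosity η.

Whatever the sizes, the booking should follow a new time course. She should give each stock at treatment dose and measure gold in blood, tumor, kidney, liver, spleen and tissues along the beam at 45 minutes, 1, 4 and 24 hours and 7 days, with at least three mice each. The right interval is one where blood and neighboring tissue levels have fallen while tumor gold stays high. The size explanation is unproven, so those measurements decide.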